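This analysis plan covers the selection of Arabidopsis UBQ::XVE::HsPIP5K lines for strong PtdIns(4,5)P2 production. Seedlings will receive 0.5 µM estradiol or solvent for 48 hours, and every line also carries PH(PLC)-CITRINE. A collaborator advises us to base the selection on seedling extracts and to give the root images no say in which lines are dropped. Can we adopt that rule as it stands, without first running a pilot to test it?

Yes, the rule applies directly. With this construct and induction, root PH(PLC) fluorescence remains in the cytosol despite a very large gain in seedling PtdInsP2 at the expense of PtdInsP. Requiring membrane recruitment could therefore eliminate our best lines.

For each line and treatment, three replicates of three six-day-old seedlings will be labeled for about 20 hours with 10 µCi of ³²P-orthophosphate per sample. Extracted lipids will be separated by thin-layer chromatography, and both pools quantified by phosphorimaging. We will proceed without a pilot and retain the lines showing the greatest shift relative to mock.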